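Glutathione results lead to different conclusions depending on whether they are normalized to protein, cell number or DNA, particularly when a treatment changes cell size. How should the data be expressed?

Use the denominator that matches your question, and show how that denominator changed with treatment. For redox biology I'd lead with intracellular concentration in mM, since reaction rates depend on concentration, and report amount per cell alongside it.

1. Per cell volume gives that concentration. Measure volume in parallel wells with a Coulter counter, or estimate it from the diameters of suspended cells.
2. Per protein, in nmol/mg, is the best fallback and the easiest to compare with published work. It misleads when cells swell with water or accumulate matrix. Dissolve the acid pellet in 0.1 to 0.5 M NaOH to measure protein from the same sample.
3. Per cell, in fmol, tells you how much each cell holds, but rises with size even at constant concentration.
4. Per DNA substitutes for cell number in tissues or clumped cultures, unless treatment changes ploidy or causes S or G2 arrest.

The disagreement is itself informative. If glutathione and protein per cell both double, the cells have probably just grown at constant concentration, so "increased antioxidant capacity" would overstate the result.

Choose your primary measure in advance, and provide glutathione per well, counts and protein so readers can recalculate. If you measured GSSG, include the GSH/GSSG ratio, which needs no normalization.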